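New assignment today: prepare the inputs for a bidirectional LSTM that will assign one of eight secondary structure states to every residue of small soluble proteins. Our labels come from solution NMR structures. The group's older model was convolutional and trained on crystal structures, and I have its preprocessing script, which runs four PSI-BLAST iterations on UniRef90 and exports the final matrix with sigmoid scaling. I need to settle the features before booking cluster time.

Above all, I should keep the round-one profile and stack it with round two. Further iterations draw in remote family members that need not share the query's local structure, which is the likely reason accuracy tends to slide. Relying on round four might cost around two points. That drift happens during the search, so neither NMR labels nor an LSTM removes it.

I will run full sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, export through `-out_ascii_pssm`, permit thousands of hits, and start at the conventional inclusion E-value of 0.001. A few trial chains will show whether both matrices get written. Searches that converge early can reuse the first.

Each residue then gets 40 raw log-odds values plus its one-hot code. Skipping the sigmoid preserves differences among strong scores, though I expect only a slight gain.

Other groups have had mixed outcomes, and architecture could matter. I will therefore validate the stack against single rounds, and raw against squashed scores, with several seeds and a bootstrap over chains. The winner gets one test, on chains below 25% identity to all training and validation chains.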